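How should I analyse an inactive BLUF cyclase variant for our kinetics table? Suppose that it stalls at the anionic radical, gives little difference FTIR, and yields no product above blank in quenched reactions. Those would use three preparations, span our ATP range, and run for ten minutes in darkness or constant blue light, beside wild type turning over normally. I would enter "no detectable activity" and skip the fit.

Failed reagents would be the first suspicion, but the working wild type excludes them.

Calling a protein inactive beside such spectra also invites scrutiny. Single-pulse signals can miss a state that builds slowly, and difference signals omit whatever is always present. Possibly for those reasons, a stalled-looking cyclase can keep close to normal efficiency.

That trap requires the spectra to be standing in for turnover, however. Your illuminated reactions would give any slow buildup its chance, and your dark reactions would expose pre-activated enzyme. Your label would rest on product itself.

Go ahead with that entry. State the detection limit, illumination, ATP range and three preparations, and leave kcat and KM undetermined, since there is no curve to fit.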